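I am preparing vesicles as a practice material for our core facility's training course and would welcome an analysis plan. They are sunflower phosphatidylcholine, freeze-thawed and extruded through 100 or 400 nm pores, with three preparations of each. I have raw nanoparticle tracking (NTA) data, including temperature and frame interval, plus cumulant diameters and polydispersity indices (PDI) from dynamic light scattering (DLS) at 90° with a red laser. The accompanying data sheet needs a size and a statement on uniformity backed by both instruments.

Build the sheet on the number-weighted NTA distribution. It is tempting to imitate DLS by multiplying each bin by the thin-shell weight d⁴[sin(qd/2)/(qd/2)]², where d is diameter and q is the scattering vector. However, that brings the means no closer overall and typically leaves the relative variance about 40% below PDI. A converted value just under 0.1 can belong to a sample whose PDI is near 0.2. The likely cause is that the weight, which crests near 225 nm and reaches zero near 350 nm, suppresses both tails. It also cannot recover vesicles the camera missed.

1. Estimate each distribution by iterative maximum likelihood. Begin with equal bin populations, and finish when chi-squared between the observed and predicted histograms of mean squared displacement shifts by less than 1%. Direct track-by-track sizing usually inflates the variance. A forced lognormal usually lowers the relative variance by a fifth to a third, so accept one only if its likelihood is comparable.
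2. Turn the fitted counts into fractions, pᵢ = Nᵢ/ΣNᵢ.
3. Work out m = Σpᵢdᵢ and compare it with the cumulant diameter. Anything from equal to about 20% lower is ordinary. As PDI approaches 0.3, it may be 25–40% lower, and conversion will not repair that.
4. Work out RV = Σpᵢ(dᵢ − m)²/m² and compare it with PDI. It may fall on either side, normally within 0.05 and occasionally 0.08 away.
5. If the gaps are bigger, run monodisperse beads on both instruments and look for aggregates.
6. List all four quantities across replicates, marking NTA as number-weighted and DLS as intensity-weighted. Base the uniformity statement on RV and PDI together.

These expectations rest on limited experience with extruded phosphatidylcholine of roughly 90–460 nm, and agreement does not establish the true width. If trainees use another angle, another particle type or moments of inverse diameter, have them test both weightings against DLS on several preparations before choosing.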